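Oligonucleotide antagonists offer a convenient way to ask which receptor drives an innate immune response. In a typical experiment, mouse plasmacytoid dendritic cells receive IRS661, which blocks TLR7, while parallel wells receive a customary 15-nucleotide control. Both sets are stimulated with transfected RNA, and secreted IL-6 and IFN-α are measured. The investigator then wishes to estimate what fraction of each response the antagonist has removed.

The customary control can inflate this estimate. At 1 µM it can elicit both cytokines unaided and enhance RNA-driven IL-6, even when RNA-driven IFN-α appears unaffected. Use instead a scramble of IRS661, matched in concentration, length, base composition and backbone. Because supporting evidence is sparse, validate it locally. Compare vehicle, scramble and antagonist on every cytokine, using medium alone, transfection reagent alone and transfected RNA. A suitable control causes no secretion above baseline without RNA and neither raises nor lowers the response to it.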